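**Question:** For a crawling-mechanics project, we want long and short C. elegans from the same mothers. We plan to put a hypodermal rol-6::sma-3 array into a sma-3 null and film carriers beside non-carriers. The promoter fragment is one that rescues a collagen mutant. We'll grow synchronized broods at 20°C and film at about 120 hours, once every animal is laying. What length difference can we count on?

**Best answer:** The obvious concern is that faster maturation will exaggerate the carriers' size, but waiting until all are laying largely removes that.

The weaker link is that your driver earned its reputation with a different kind of cargo. Proteins made in the same cell can be needed at different times and levels, so success with one doesn't certify a promoter for another.

A collagen is wanted when new cuticle is being laid down, and rol-6 supplies it then. A Smad that regulates growth may be wanted at other times too. That account is conjecture, but the practical problem is real: rol-6::sma-3 alone can give no detectable gain, and dpy-7 can disappoint likewise. You can't count on any difference, and might spend weeks making two groups of equally short worms.

Build the hypodermal construct with elt-3, for which a gain of roughly 20% is a reasonable hope. Reports from different labs conflict, so measure several lines against their siblings before booking the camera, with native-promoter sma-3 as a positive control.

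If your rol-6 plasmid is already made and proves ineffective, don't conclude that hypodermal expression is useless. Provided your project allows pharyngeal expression too, co-inject it with myo-2::sma-3 and marg-1::sma-3. In a null, that mixture can add roughly a third or more to the mutant's length. Compare it with the pharyngeal pair alone to see what the hypodermal construct adds.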